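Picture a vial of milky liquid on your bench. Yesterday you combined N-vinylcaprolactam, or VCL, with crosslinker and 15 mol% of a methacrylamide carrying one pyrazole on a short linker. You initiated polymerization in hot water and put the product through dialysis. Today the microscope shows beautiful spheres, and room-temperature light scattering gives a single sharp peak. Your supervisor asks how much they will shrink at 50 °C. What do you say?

Say that they may hardly shrink at all. You were probably imagining the quick methacrylamide building a core and VCL wrapping around it. But with hydrophobic groups so near the backbone, VCL can miss out entirely, and nearly pure comonomer makes beautiful spheres too. The mechanism is unproven and few monomers have been tested, so check your own sample.

Put a weighed, dried portion in deuterated chloroform with a known amount of benzyl benzoate, and run proton NMR. Find a clean pyrazole peak above 6 ppm. Divide its area per proton by the standard's area per proton, then multiply by the moles of standard. That gives comonomer moles. Subtract their mass from your sample mass, in grams, and divide by 139.2 for VCL moles, ignoring crosslinker. What share of the total moles is comonomer?

Now compare diameters at 20 and 50 °C. Equal diameters and missing poly(VCL) peaks point to exclusion. Next time, give VCL a three-minute head start to reduce the enrichment or, better, choose a long-spacer pyrazole methacrylate to avoid it.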